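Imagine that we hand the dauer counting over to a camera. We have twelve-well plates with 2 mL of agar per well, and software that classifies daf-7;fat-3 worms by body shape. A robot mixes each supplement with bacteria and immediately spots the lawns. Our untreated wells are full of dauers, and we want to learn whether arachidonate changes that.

Load the robot with methyl arachidonate. Have it mix 1 µL of 100 mM ethanol stock into each well's food, giving 50 µM over the agar, and match the ethanol in controls. Why the ester? Fed this way, the free acid can appear inactive at a dose where the ester rescues, and its salt probably can too. No camera can correct that. We suspect membrane permeability, but the evidence is limited, so put both forms in neighboring wells. And before you declare any lipid irrelevant, wash the worms and measure whether it got in.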